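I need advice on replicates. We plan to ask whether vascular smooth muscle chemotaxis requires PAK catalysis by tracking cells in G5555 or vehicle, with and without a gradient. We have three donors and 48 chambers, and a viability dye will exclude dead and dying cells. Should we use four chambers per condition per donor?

Cell death is the usual worry, but your dye keeps those tracks out. What affects the allocation more is that you're treating a blocked enzyme as a missing activity. A blocked enzyme keeps its binding surfaces, and can gather partners into an overactive complex.

Inhibited PAK seems to act this way in fibroblasts, raising PI3K signalling, and inhibiting PI3K too can restore their gradient-induced persistence. Should smooth muscle behave similarly, more replicates would only sharpen an overestimate of the need for catalysis. Findings vary among labs, so find out in your cells.

Begin on coverslips and dishes, comparing drug with vehicle for cortactin rings, spreading and phospho-AKT relative to total AKT. Lower phospho-AKT won't exclude local signalling. Then use two chambers per donor for each of eight conditions: vehicle, G5555, 10 µM LY294002 and both, each with and without gradient. Treat donors as your replicates. Verify that the gradient response survives LY294002 alone, and that co-treatment holds down both PAK and PI3K. Make your primary comparison the size of G5555's effect with and without PI3K inhibition.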